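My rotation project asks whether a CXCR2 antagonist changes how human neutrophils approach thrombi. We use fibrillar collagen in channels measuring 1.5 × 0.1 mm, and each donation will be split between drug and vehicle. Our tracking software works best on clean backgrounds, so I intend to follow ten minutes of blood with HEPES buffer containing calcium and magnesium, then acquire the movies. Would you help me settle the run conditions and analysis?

The change that matters most is to keep blood running throughout acquisition. Once buffer replaces it, untreated neutrophils become slower and lose their upstream bias, and calcium and magnesium do not prevent this. Your antagonist could then appear inactive because the vehicle arm has no direction left to lose. Growing thrombi probably supply a guiding plume, although that has not been measured directly.

1. Coat with 0.2 mg/mL fibrillar collagen. Use hirudinated blood under three hours old, labeled with 1 µM DiOC6 and 2 µg/mL Hoechst so the software can follow fluorescent nuclei.
2. Hold wall shear at 100 s⁻¹. For your channel, that means 15 µL/min and 0.45 mL per run, plus dead volume.
3. Acquire from minute ten to minute thirty, outlining the thrombi repeatedly as they enlarge.
4. For crawling cells, extract speed, step angle to the flow and distance to the nearest thrombus edge.
5. Confirm that vehicle cells favor upstream steps and sit nearer thrombi than random tracks of matching number, length and speed.

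Then compare arms within each donor, remembering that direction can disappear while speed stays normal.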